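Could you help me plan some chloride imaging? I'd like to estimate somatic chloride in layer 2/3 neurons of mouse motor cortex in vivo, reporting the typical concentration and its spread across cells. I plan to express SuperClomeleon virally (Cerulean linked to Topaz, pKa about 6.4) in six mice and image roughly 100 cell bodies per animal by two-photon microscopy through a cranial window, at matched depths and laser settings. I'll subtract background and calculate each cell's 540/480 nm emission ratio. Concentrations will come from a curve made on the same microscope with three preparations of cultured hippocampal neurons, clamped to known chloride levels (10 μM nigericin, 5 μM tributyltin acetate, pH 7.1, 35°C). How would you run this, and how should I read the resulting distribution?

Your calibration fixes pH at 7.1, but the neurons won't all sit there. Topaz binds chloride together with a proton, so acidification reads as extra chloride. With a pKa of 6.4, a simple coupled-binding estimate gives roughly a 20% error per 0.1 pH unit. Cells all containing 10 mM chloride but spanning pH 6.9 to 7.3 would read from about 14 down to 7 mM. That could rival the spread you want to measure, and imaging more cells won't separate the two.

I would therefore measure pH in the same cells, using a spectrally separate indicator or switching to a dual sensor such as LSSmClopHensor, and calibrate across both pH and chloride. Keep your matched depths, but also correct for tissue's unequal transmission of the two colours, which the culture curve lacks. Summarise by mouse, and use repeat images to estimate measurement noise.

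As planned, report the distribution as apparent chloride assuming pH 7.1. Its median is only a rough estimate, and its width cannot be assigned to chloride alone.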